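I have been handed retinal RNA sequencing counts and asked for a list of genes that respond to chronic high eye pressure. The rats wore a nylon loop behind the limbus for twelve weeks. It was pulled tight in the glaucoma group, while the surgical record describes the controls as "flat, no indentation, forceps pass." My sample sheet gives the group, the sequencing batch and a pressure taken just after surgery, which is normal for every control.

My gene list will only mean what they want if the controls stayed at normal pressure, and this sheet cannot tell me that. A flat loop can admit forceps, read normally at first and still produce sustained hypertension three to five weeks later. Genes responding in both groups would then partly cancel out.

Before fitting anything, I will request the weekly tonometry. I will fix my rule before opening it: a control needs at least 80% of its readings under 20 mmHg, provided that cutoff suits the colony's baselines. I will also plot each eye to catch a late climb, and report every exclusion.

I must not relabel failed controls as tight-suture animals, because gradual and abrupt hypertension can provoke different inflammatory responses. The main contrast will be tight against verified controls, adjusted for batch.

If nobody took later pressures, I can only call this a comparison of tight and flat sutures, and a missing gene proves little. Replacement controls would need very loose loops, standing visibly clear of the conjunctiva, with pressures taken weekly.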